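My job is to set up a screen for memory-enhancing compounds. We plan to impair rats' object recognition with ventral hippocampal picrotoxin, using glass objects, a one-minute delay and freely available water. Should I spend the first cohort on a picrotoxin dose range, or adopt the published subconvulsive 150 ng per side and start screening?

The screen would rest on somebody else's judgement that a dose is tolerated. Such limits can shift between colonies, and an animal that is unwell or distracted may fail a task with its memory intact. Here, rats that barely inspect the sample objects could look forgetful, and a mere anticonvulsant might pass as a memory enhancer.

I'll run the range first. Even without aversive stress, 150 ng can give most rats wet dog shakes and reduce sampling, and 100 ng can too. Reports are mixed, so I need to check our animals. I'll watch from infusion through testing, especially at 5–30 minutes, compare sample exploration with saline, and lower the dose if signs appear. I'll include counterbalanced muscimol, since even one-minute recognition can need the dorsal hippocampus. Screening starts only if a deficit survives without seizure signs or reduced sampling.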